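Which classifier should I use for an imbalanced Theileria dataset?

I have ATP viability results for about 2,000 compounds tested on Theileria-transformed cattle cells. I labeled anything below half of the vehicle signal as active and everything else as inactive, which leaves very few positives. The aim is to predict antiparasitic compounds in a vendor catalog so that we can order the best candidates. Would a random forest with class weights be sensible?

Rebuild your labels from parasite measurements before training anything. Compounds can rival buparvaquone at lowering parasite load while host growth continues for days, so your negatives may hide actives, and your positives may just be cytotoxic. Class weights cannot repair that.

Image compounds chosen regardless of ATP signal, with vehicle and buparvaquone controls, using DAPI and a parasite nuclear marker. Score each as 1 − (treated parasite nuclei per cell / vehicle parasite nuclei per cell), labeling it active beyond three standard deviations of vehicle. Treat every unimaged compound as unknown.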